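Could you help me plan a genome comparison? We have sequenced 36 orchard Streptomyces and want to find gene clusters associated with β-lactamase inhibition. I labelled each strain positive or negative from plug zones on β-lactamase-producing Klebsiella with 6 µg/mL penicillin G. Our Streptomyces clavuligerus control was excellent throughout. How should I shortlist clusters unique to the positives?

Secure the labels first. Weak producers can look negative at 6 µg/mL even while S. clavuligerus performs beautifully, and their presence in your negative group could eliminate the very clusters you want.

Repeat the plugs side by side at 0, 6 and 60 µg/mL. The top dose is not an established optimum, so verify even lawn growth. Count penicillin-dependent zones as candidates, including those seen only at 60. Set aside strains that clear drug-free plates, since antibiotics obscure the answer. Then compare confirmed candidates against strains with nothing detected at any dose.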